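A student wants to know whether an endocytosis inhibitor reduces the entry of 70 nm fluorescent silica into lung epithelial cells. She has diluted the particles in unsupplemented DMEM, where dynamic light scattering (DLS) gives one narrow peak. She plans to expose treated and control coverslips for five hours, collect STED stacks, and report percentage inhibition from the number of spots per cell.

**1. Does the narrow peak mean that her cells will be countable?**

No. DLS describes the suspension and misses events at the membrane. Without serum, silica can gather there into micrometre-sized agglomerates that survive washing. They saturate the detector and offer no intensity minima for watershed splitting. Reducing the excitation makes single particles disappear, so neither group would give a usable count.

**2. What should she change?**

She should expose both groups in DMEM with 10% fetal bovine serum, freshly diluting the stock to about 9 × 10¹⁰ particles/mL, or 29 µg/mL. After five hours, she should wash twice, fix, and image a pilot coverslip from each group. Discrete spots mean she can proceed, while large clumps call for a lower dose. The inhibitor's effect on clumping is unknown, so both pilots matter.

**3. How does she then calculate inhibition?**

She counts segmented objects lying wholly inside each cell and calculates 100 × (1 − treated mean/control mean). This describes objects taken up with serum present, and an object may contain several particles.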